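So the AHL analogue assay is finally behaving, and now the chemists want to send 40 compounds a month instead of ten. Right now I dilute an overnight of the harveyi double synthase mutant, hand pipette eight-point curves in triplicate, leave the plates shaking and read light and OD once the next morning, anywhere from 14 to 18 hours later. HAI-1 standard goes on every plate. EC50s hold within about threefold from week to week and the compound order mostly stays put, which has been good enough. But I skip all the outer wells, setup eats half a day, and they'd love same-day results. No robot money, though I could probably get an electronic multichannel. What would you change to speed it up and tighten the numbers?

The biggest gain should come from replacing the single next-morning read with a kinetic run from a standardised inoculum. Light changes steeply with growth, so your four-hour reading window is the likeliest source of that threefold drift.

Don't promise same-day results yet, though. The double mutant makes neither HAI-1 nor AI-2, but it normally still makes CAI-1, which builds up late and may be supporting your overnight response. In young cultures, HAI-1 alone can be nearly dark. This varies between labs, so check your standard early and late, with and without 0.1 µM AI-2. HAI-1 can boost that low dose, but perhaps only twofold, which may be too little for good EC50s.

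Freeze a large batch of single-use reporter aliquots. Recover one for about an hour, dilute into warm medium, and read light and OD every 20 to 30 minutes at 30 °C. In a pilot, try starting ODs of 0.001, 0.003 and 0.01, and look for a good induction window at four to six hours. Then fix the reading OD, which lets you keep several plates in a shaker and read them in turn. If the same-day window is poor, stay overnight but hold the time to within half an hour.

Do get the electronic multichannel. Ask the chemists for 10 mM DMSO stocks already in a 96-well plate, dilute eight compounds at once, and repeat-dispense from an intermediate plate made up in medium. Keep DMSO constant at 0.5% or less, and make aqueous dilutions fresh, because lactones hydrolyse.

Drop to duplicates on separate plates, and spend the savings on repeating interesting compounds another day. Short runs also evaporate less, so test a plate with half-maximal HAI-1 in every well. If the edges match the centre, you can fit ten compounds, a standard and a control column per plate, making the whole month eight plates.

Finally, report each potency relative to that plate's HAI-1 EC50, which cancels much of the daily variation. Run ten old compounds both ways before switching, since unstable analogues may look more potent in the shorter assay, and different background signals may shift EC50s.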